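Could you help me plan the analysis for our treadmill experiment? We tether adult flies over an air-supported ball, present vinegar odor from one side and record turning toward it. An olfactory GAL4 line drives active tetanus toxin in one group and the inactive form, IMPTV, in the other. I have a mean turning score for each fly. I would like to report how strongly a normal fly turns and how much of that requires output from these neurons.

Your first question needs flies that express neither toxin. IMPTV cannot cleave synaptobrevin, but expressing it can still weaken a behavior, so your present control may turn less than a normal fly. This does not happen in every assay, and you will have to check it on the ball.

1. Cross UAS-TNT to a line carrying the driver's empty landing site, in a matched background.
2. Record those offspring in the same sessions as fresh IMPTV and TNT flies. Include driver-only flies to check for GAL4 effects.
3. With flies as replicates, calculate mean turning for the empty-site (B), inactive-toxin (I) and active-toxin (T) groups.
4. Obtain Tukey confidence intervals for all three differences.

Report B as normal turning. B − T is the whole deficit, B − I is the loss without cleavage, and I − T is the extra loss from blocking synapses, assuming comparable expression.

If I lies between the others, call it intermediate and acknowledge that some of the deficit may be nonspecific. Until you have B, label your existing score as turning in IMPTV-expressing flies.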